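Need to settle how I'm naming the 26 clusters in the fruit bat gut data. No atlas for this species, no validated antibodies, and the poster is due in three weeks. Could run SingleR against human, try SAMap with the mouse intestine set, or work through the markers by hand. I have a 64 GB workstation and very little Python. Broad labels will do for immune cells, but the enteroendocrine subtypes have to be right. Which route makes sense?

I'll annotate by hand, with SingleR against human as a first pass. Twenty-six clusters is manageable, it all stays in R, and 64 GB is plenty. SAMap would cost me days of Python and BLAST setup, and I'd still have to check the enteroendocrine calls manually.

In week one, I'll map one-to-one orthologues and run SingleR per cluster against a pseudobulked human Gut Cell Atlas reference. A few markers per label will confirm the broad types, such as CD3E for T cells, MS4A1 for B cells, JCHAIN for plasma cells and C1QA for macrophages.

Week two goes to subsetting and reclustering cells expressing CHGA, CHGB or NEUROD1, since the subtypes are probably merged at present. I'll use TPH1 and LMX1A for enterochromaffin cells, GCG and PYY for L, GIP for K, CCK for I, NTS for N, SST and HHEX for D, and GHRL or MLN for X/M. Each call needs supporting markers and, where possible, cells from several bats. Hormone transcripts leak into ambient RNA, so I'll require expression well above background and exclude doublets. L, I and N cells overlap naturally, so a mixed label may be correct.

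If a hormone is missing, I'll look for an unnamed gene ID or reads beyond the annotated 3' end before calling the subtype absent. Failing that, I'll run the protein of any surprising top marker in the likely cluster through web BLAST, since a gene occasionally carries an unrelated gene's name. Anything uncertain gets a descriptive name such as "EEC, CCK-high", and the poster will say that labels are inferred from transcripts. That leaves week three for a marker dot plot and layout.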